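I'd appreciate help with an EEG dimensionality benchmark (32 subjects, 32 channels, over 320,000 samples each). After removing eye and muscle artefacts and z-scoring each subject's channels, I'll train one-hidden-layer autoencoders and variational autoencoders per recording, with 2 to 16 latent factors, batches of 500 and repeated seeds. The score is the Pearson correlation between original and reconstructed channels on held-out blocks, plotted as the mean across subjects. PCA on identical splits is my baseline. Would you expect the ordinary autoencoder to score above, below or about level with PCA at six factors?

With one hidden layer, that layer is the bottleneck. Assuming the usual linear output for z-scored data, every reconstruction is a weighted sum of six fixed scalp patterns plus an offset, whatever activation the hidden units use. PCA already finds the six-dimensional subspace with the least squared error on the training data, so an autoencoder trained on that loss can at best match it there. Volume conduction also mixes sources essentially linearly, which suits PCA well.

Could scoring by correlation on held-out blocks change the ranking? It would take a substantial mismatch between correlation and squared error, or a difference in overfitting. With unit-variance channels, the two measures track each other closely. Both models fit only a few hundred parameters to hundreds of thousands of samples, which is ample even with autocorrelation, and identical splits expose them to the same drift.

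Expect the ordinary autoencoder to score about level with PCA at six factors, with perhaps a very small shortfall from incomplete convergence or saturating hidden units.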